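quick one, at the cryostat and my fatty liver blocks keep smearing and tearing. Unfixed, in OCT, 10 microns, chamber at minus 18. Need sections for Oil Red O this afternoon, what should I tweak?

Go colder first. Fat is still soft at minus 18, so set the chamber and specimen head to about minus 25 and give the block, blade and anti-roll plate 15 to 20 minutes to equilibrate. If it still smears, step down towards minus 30. For a quick test, chill the face with freezing spray or dry ice and cut straight away. If the next few sections improve, temperature is your problem. Skip the spray for human or infectious tissue because of aerosols.

If cold alone doesn't fix it, try these in order:

- Move to a fresh stretch of blade and clean the anti-roll plate, especially if tears recur in the same place. Let any ethanol dry completely.
- Increase to 12 to 15 microns, which holds together better and is fine for Oil Red O. Keep the thickness the same across groups.
- Cut with one smooth stroke, guiding the OCT border with a cold brush. If tissue separates from the OCT, add a little fresh OCT around it and refreeze.
- If you get shattering or lines parallel to the blade, you've gone too cold, so warm by two or three degrees. Lean controls will probably cut best near your current setting.

Collect onto room-temperature charged slides and take spares. Air-dry for 30 minutes, fix in 10% neutral buffered formalin for 10 minutes, and rinse gently. Dip in 60% isopropanol, stain for 10 to 15 minutes, differentiate briefly in 60% isopropanol, then rinse and counterstain. Use aqueous mountant and don't press the coverslip, as that displaces the fat.

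For a hopeless block, use tape transfer if you have it. Otherwise, fix spare tissue overnight, sink it in 30% sucrose and embed that for another day.

While the cryostat cools, mix three parts Oil Red O stock with two parts water. Let it stand for 10 minutes, filter just before staining, and use it within two hours.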